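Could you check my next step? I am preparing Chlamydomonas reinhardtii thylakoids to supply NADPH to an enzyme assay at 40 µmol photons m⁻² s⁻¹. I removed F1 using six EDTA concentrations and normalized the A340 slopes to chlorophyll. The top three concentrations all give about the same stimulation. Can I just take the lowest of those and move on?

Taking the first dose on the plateau is standard, but it fails when EDTA also strips phycobilisomes, as in cyanobacterial membranes, where poorer absorption of weak light masks the benefit of uncoupling. Chlamydomonas is a green alga and has no phycobilisomes. Its light-harvesting complexes remain in the membrane, so you can read your curve at face value.

Go ahead with the lowest of those three concentrations. Wash out the EDTA, remeasure chlorophyll, and confirm that the rate is near that of untreated membranes with FCCP. You do not need an antenna reconstitution step.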